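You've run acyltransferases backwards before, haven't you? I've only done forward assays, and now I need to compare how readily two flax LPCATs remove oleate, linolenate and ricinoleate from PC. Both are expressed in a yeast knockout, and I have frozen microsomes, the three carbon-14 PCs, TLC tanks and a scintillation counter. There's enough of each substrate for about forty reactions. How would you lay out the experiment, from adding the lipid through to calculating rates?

I'd measure label moving from PC into acyl-CoA plus free fatty acid, using excess unlabelled oleoyl-CoA to reacylate the lyso-PC. You need both because yeast thioesterases hydrolyse nearly all the ricinoleoyl-CoA, despite the BSA and unlabelled pool. Counting acyl-CoA alone could make your best substrate look like your worst. This assumes your label is at sn-2.

1. Freeze-dry microsome aliquots, starting around 50 µg protein. Add about 10 nmol labelled PC (50,000 dpm or more) in a little benzene, in the hood, and evaporate promptly under nitrogen.
2. Start with 100 µL of 0.1 M phosphate, pH 7.2, containing 200 nmol CoA, 10 nmol oleoyl-CoA and 1 mg fatty-acid-free BSA. Shake at 30 °C.
3. Spend six reactions per substrate finding a linear range, aiming below 10% conversion. Then run both enzymes and the vector control at three times (perhaps 5, 15 and 30 minutes) in triplicate, leaving three for zero-time blanks and repeats. Use the last four for duplicates of each enzyme with the CoA scavenger DTNB, in excess over thiols. Both products should fall to traces, whereas phospholipase release would persist.
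4. Stop with an acidified Bligh and Dyer extraction. Wash the upper phase and interface protein, which carries most of the acyl-CoA, three times with chloroform and count them together. Run the pooled chloroform phases on TLC in hexane/ether/acetic acid (50:50:1) with standards, and count the free fatty acid, plus the other bands for recovery.
5. Confirm by TLC in butanol/acetic acid/water (5:2:3) that the aqueous label is acyl-CoA.
6. Add acyl-CoA and free acid dpm, correcting for the fractions counted. Subtract the vector slope, and divide dpm per minute by dpm per nmol and mg protein.

Endogenous PC dilutes the label, so these are apparent rates. Compare the enzymes by their rates relative to oleate, which cancels differences in expression.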